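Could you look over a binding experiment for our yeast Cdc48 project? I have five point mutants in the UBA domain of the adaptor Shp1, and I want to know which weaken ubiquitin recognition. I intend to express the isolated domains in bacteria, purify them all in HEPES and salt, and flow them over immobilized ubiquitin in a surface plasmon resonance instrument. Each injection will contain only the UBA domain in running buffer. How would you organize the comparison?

Purify the wild-type domain and all five mutants in your one buffer, and run them over the same ubiquitin surface.

Purification buffer becomes a concern when the protein under comparison is an AAA-ATPase itself. With yeast Drg1, a variant can fail to bind substrate after nucleotide-free purification yet bind after purification with ADP, which is why those proteins are prepared both ways. Your experiment contains just a UBA domain and ubiquitin. Neither has a nucleotide site, so neither retains ADP, needs it to stay folded or responds to it during binding. Cdc48 never enters the measurement.

Finish each purification with size exclusion into running buffer, and measure the protein concentration. Inject a dilution series that approaches saturation where possible, then subtract the reference channel and buffer blanks. UBA interactions are generally weak and fast, so fit the equilibrium responses against concentration to obtain dissociation constants. Report each mutant's constant relative to wild type, and attribute a reproducible increase to weakened ubiquitin binding caused by the substitution.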